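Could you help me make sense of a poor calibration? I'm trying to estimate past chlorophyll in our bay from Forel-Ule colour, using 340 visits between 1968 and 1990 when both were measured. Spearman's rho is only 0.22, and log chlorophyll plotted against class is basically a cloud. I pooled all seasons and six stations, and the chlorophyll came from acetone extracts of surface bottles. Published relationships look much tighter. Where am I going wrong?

You may be doing nothing wrong. Most likely, colour in your bay is governed by dissolved organic matter and sediment as much as by algae. The tight published relationships come largely from the open ocean, where phytoplankton dominate the optics and chlorophyll spans orders of magnitude. Salinity and Secchi depth, if you have them, are useful covariates for river colour and turbidity.

Pooling is the next suspect. A brown winter flood and a summer bloom can share a class with very different chlorophyll, so the relationship may hold only at outer stations or in dry months. A narrow range would also hurt. If most readings span just three or four classes, a reading error of one class swamps much of the signal, and seasonal averages will do better than single visits.

Finally, methods may have changed over those 22 years. Look for a new comparator, different filters, a switch to fluorometry or the introduction of a phaeopigment correction, and add a period term for any you find. Some crews may also have carried only the Forel tubes (1 to 11), capping brown water at 11. Suspect this in years when turbid samples (Secchi roughly 2 m or less) almost never reach 12, though comparable ones in other years often do. A period term can't fix a cap, so exclude those years from both calibration and reconstruction.

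The quickest test is to redraw your plot by station and season, colouring points by year. That leaves only about 14 points per panel, so look for consistent slopes and merge similar groups. Slopes within panels implicate pooling, while offsets between years suggest methods. Then plot class against salinity or recent river flow. If that correlation clearly beats 0.22 in strength, runoff is probably driving colour.

For the next fit, model log chlorophyll on class, station, season and whichever covariates also exist for the years you want to reconstruct. Validate by leaving out whole years, and compare against the same model without colour. If colour doesn't reduce the prediction error, try estimating just the probability of a bloom, such as chlorophyll in the top quarter of your values. Should that fail too, report Forel-Ule as a record of water colour, which is valuable in its own right.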